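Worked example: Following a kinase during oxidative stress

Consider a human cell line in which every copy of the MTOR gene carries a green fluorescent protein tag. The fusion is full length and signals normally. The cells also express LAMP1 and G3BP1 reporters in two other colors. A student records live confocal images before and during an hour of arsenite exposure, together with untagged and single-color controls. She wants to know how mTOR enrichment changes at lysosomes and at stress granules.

The ordinary analysis, in which one mTOR channel is measured against both markers, is appropriate. Correct for autofluorescence and bleed-through using the controls. Segment lysosomes and granules from their own reporters, and set aside pixels where the masks overlap. At each time point, calculate enrichment as mean green intensity within a mask divided by mean green intensity in neighboring cytoplasm.

A single channel can mislead when mTOR is detected by immunofluorescence. In fixed, arsenite-treated cells, clone 7C10 reveals the lysosomal population, whereas sc-1549-R reveals the granule population. The evidence is qualitative, but mapping both by staining calls for both antibodies on matched coverslips, each checked by knockdown.

Here, however, the light comes from a tag carried by the protein itself. No antibody has to bind, so antibody selectivity cannot hide either population, and paired staining is unnecessary. The student should proceed with her movies and plot the two enrichment curves. She should label them as mTOR, since assigning either population to mTORC1 would require information about Raptor.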